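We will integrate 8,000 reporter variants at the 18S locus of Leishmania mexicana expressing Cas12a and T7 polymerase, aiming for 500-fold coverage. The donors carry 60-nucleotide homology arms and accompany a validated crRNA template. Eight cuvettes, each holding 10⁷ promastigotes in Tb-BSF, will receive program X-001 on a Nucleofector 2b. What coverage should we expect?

Review: The short arms may attract criticism, but this site will be cut, and then 60 nucleotides serve about as well as 600.

My concern is that an everyday procedure is being asked for millions of independent successes. A low success rate goes unnoticed while one survivor suffices, but it caps the diversity of a pool. Here, Tb-BSF gives roughly one transfectant per 1,400–2,000 cells even with cutting. Expect about 50,000 transfectants, or sixfold coverage, leaving variants too thinly sampled to compare reliably.

Reaching one per 70–100 cells takes both Cas12a and the Lonza Basic Parasite Nucleofector kit, which adds about 20-fold on the same program for unknown reasons. Budget four kit cuvettes, each with 10⁸ cells in 100 µL of kit reagent, plus 10 µg each of linearized donor and crRNA template in 20 µL. Since the comparison comes from one laboratory, confirm the rate first by limiting dilution from one pilot cuvette.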